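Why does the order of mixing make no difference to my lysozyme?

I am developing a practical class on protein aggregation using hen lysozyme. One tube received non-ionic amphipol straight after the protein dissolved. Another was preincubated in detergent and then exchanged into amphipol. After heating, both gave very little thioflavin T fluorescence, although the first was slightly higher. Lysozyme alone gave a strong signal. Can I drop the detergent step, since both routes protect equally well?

Two dim tubes can have opposite contents. For Aβ42, the order decides the outcome: oligomers built in detergent and then captured by non-ionic amphipol remain without fibrils, whereas monomer given the polymer directly can become heavily fibrillar. Thioflavin T barely registers the difference. One untested explanation is that polymer sticks along the fibrils and keeps the dye out.

That knowledge is limited to one peptide and polymer, so you need to see what lysozyme does. Ask your electron microscopy facility to examine all three tubes after the same incubation, together with amphipol in buffer. They can start by diluting the protein to around 15 μM, adsorbing it to glow-discharged carbon grids for sixty seconds, and staining with 0.75% uranyl formate. Request several fields per grid.

Pay particular attention to the directly mixed tube with its slightly higher reading. If it is crowded with fibrils, your shortcut would teach students a false result. If only the untreated control contains fibrils, you have support for protection by either route.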